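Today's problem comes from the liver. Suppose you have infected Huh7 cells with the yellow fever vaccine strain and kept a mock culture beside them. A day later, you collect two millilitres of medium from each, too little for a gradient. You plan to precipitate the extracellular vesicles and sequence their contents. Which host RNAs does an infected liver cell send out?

A quick answer would count virion RNA as vesicle cargo, because both particles precipitate. Flavivirus virions, however, break more readily when heated. So clarify both media, add RNase A to 1 U/mL without detergent, and then hold at 56°C for an hour. Heat alone removes infectivity but leaves traces of viral RNA. The enzyme digests those, while surviving vesicles protect their contents. Spin at 3,000 × g for 15 minutes, precipitate the supernatant, and lyse in strong denaturant. The evidence comes from West Nile virus, so first confirm clearance by plaque assay and RT-PCR, and check vesicle survival.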